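A fluorescent ester screen is meant to find glutathione transferases that can be used in binding studies. Putting their natural partner, glutathione, in every well seems sensible. However, some fungal versions show activity only when it is left out, probably because it obstructs the ester's binding site.

Drug comparisons can lose good candidates too. Semaglutide can fail to protect newborn mice from brain injury at a dose that suits its relative exendin-4, probably because blood sugar collapses. Both tests reward the candidates that happen to suit the chosen setting.

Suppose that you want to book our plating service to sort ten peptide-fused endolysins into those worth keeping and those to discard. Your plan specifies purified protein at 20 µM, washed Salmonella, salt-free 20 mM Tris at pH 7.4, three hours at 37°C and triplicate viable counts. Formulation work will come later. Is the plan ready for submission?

We would point out that ten different proteins each get just one set of conditions in which to succeed. Your buffer stands where the glutathione and the common dose stood, and the likely error is again a false rejection. The resemblance is one of design only, as the reason for endolysins' buffer sensitivity is unknown.

Omitting salt and counting colonies do not protect you. A fusion can spare Salmonella for 12 hours in your chosen buffer, yet kill in HEPES at the same pH or in Tris at pH 8.0. There is too little evidence to recommend either for everyone.

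Please amend the request to include 20 mM Tris and HEPES, each at pH 7.4 and 8.0. Set the pH at 37°C, since Tris drops about 0.03 units per degree of warming. Supply storage buffer for a control in every condition, and book counts at 0, 1, 3, 6 and 12 hours for all ten proteins.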